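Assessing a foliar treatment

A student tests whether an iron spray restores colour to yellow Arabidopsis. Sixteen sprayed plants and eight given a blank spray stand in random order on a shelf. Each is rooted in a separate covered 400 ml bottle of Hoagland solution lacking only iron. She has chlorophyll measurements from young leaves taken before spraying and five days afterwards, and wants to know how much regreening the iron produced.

Group size matters when plants share a fixed volume of iron-free solution. The larger group then receives less manganese and zinc per plant, and because these metals appear to promote chlorosis, it may look healthier regardless of treatment. With a bottle for every plant, however, the supply is identical in both groups.

The standard comparison is therefore sound. Calculate each plant's change in chlorophyll, subtract the blank group's mean change from the sprayed group's, and attach a Welch confidence interval. This difference estimates the regreening caused by the iron.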